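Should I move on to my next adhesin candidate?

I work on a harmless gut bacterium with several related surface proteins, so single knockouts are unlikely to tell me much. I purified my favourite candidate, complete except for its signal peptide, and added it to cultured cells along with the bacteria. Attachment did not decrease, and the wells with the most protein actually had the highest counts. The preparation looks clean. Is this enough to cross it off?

Keep the candidate, and repeat the assay with a fragment that binds the cultured cells but not the bacteria. Your present protein may be sticking to both and linking them. That can lift adhesion by an order of magnitude, burying any competition, and removing the signal peptide does not reliably prevent it.

Test binding to each partner separately by flow cytometry, including antibody-only samples. If both are positive, use a structure prediction to cut the construct down to its ligand-binding domain. Retest it, and keep adjusting the ends until host binding survives and the bacterial signal is at background. Even a weak signal can spoil the assay.

Next, run the fragment beside your original protein and an unrelated one, each added with the bacteria for an hour at 0.1–10 µg/ml, or higher if needed for saturation. Calculate R as bacteria per cell divided by the unrelated-protein value. Inhibition is 100 × (1 − R) percent.

A rise with the original and a fall with the fragment supports your candidate. The rise alone does not, and its relatives may use the same host sites.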